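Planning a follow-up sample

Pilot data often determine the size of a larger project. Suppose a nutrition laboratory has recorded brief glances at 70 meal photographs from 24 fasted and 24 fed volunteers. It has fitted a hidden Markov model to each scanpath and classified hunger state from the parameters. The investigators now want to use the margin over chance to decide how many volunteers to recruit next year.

First establish that the margin survives refitting. Random initialization can shift accuracy enough to change significance, even averaged across many photographs. Permuting labels cannot show this, because the fits stay fixed.

Specify ten or more seeds in advance, and repeat the fitting, cross-validation and participant-level permutation test under each. Confirm that shuffled accuracy is near 50%, and investigate leakage if it is much higher. Tabulate every seed's accuracy, chance level and p-value. If significance comes and goes, the margin is fragile, and planning around the best run risks recruiting too few volunteers.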